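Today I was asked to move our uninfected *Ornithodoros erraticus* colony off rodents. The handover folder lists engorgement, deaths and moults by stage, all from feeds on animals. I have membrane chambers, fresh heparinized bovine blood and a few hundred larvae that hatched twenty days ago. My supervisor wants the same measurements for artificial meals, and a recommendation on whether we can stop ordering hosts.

I should settle the larval meal first, since failure there would stop everything. In the related *O. tholozani*, larvae seem too small to attach to membranes, yet they engorge when left in blood overnight. Poor membrane feeding alone would therefore not prove that mine need rodents.

I will offer a small group the membrane, and keep using it if they feed well. Otherwise, I will pilot immersion, because I cannot assume that it transfers between species.

The *O. tholozani* settings are my starting point. I need larvae aged 14–32 days, five per conical tube, directly in 100 µL of blood at 35°C overnight. The blood must be at most a week old and PCR-negative for *Borrelia*. In the morning I will wash them three times in phosphate-buffered saline and dry them on tissue. Fed larvae will go singly into ventilated tubes in the dark, at 25°C and 80% relative humidity.

I will record the hours, engorgement and deaths among all exposed, and moults among the engorged. My recommendation has to wait until I see live nymphs.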